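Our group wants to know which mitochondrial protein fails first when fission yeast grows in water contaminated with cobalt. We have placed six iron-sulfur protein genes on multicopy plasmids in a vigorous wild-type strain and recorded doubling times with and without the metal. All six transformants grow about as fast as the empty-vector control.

Suppose growth follows min(1, C/D), where C is a protein's surviving capacity and D is demand. Extra copies help only when C < D, so spare capacity could hide real damage. Lower C slightly: repeat in a mildly mitochondria-impaired host, or test partial loss-of-function alleles in your current strain at a barely inhibitory dose. Keep antioxidant defenses intact, since losing them can erase or reverse rescue. This unproven model comes from budding yeast, where extra ferredoxin protects Hap1-defective cells from copper without visibly helping Hap1-proficient ones. For cobalt, first pilot one likely target in both backgrounds.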